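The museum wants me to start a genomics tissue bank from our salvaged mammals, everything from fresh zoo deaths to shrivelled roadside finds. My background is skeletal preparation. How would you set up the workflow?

I'd make sampling the first step of preparation, before beetles or maceration, linking every tube to its skeletal voucher. Record locality, dates and decomposition grade, and settle permits and zoonosis precautions first.

From fresh animals, freeze duplicate pea-sized pieces of muscle, liver and kidney in barcoded cryovials, ideally in liquid nitrogen. From decomposing ones, take ear and limb muscle. From mummies, keep skin, teeth or petrous bone, and freeze plenty of deep muscle without ethanol. In mummified dolphins this sheltered tissue can give less DNA than skin but longer fragments. Land mammals may differ, so compare both in your pilot. Change blades between animals.

Store at minus 80 °C, splitting duplicates between alarmed freezers. Failing that, use ten volumes of 95% ethanol at minus 20 °C, and always avoid formalin.

Pilot twenty specimens, checking DNA yield and fragment size to learn what each grade supports. Give the zoo vets sampling kits, since prompt freezing makes reference genomes possible.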